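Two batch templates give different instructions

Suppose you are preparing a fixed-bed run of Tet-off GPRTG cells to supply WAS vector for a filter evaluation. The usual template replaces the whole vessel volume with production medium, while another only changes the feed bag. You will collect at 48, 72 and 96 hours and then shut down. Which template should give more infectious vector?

**Check:** Count the harvests. Replacing the whole volume washes the bed, which seems to raise early output but reduce the total over a week of collection. Changing only the feed is meant for those longer runs.

**Assessment:** Your run ends at the third harvest, while the exchange should still be ahead. Relying on perfusion alone could forfeit around a third of the yield in that window, though the estimate is only loosely supported.

**Action:** Use the usual template and replace the full volume with doxycycline-free medium at induction.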